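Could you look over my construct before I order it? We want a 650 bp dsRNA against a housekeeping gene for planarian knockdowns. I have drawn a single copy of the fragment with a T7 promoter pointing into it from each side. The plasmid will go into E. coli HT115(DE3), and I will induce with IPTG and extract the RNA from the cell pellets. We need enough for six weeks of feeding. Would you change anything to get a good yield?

Keep your design. Inward-facing promoters are costly in cell-free transcription, where they give severalfold less dsRNA than outward-facing promoters with separate target copies, probably because opposing polymerases interfere. Your RNA will be made inside E. coli, however, and that penalty does not apply to a target this long. In cells, from about 400 bp upward, your layout tends to yield somewhat more, up to roughly double. Order the construct, verify the clone, and induce a small culture. Then size your batches from the full-length dsRNA you recover.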